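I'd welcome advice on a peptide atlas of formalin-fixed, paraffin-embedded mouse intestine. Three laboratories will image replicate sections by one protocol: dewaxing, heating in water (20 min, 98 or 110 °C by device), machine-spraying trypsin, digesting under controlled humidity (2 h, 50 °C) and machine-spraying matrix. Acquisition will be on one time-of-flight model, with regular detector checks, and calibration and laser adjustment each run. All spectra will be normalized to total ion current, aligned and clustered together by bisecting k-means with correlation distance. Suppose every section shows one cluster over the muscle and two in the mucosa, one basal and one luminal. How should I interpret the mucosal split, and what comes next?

My first question is whether laboratory differences could create this split. Retrieval at 98 versus 110 °C can change relative peptide yields, which neither total ion current normalization nor correlation distance cancels. But if that dominated, I would see whole sections separating by site or date. Both mucosal clusters occur within every section, so I can set that aside.

What else differs between basal and luminal pixels? Villus pixels may include empty space or mucus, raising the share of matrix and trypsin peaks in every laboratory alike. To explain the split, that background would have to outweigh the substantial protein differences between proliferating crypts and mature absorptive cells. I would expect it to produce a thin rim along exposed edges, and it is unlikely to account for a whole tissue layer.

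I would therefore interpret the split as the crypt-to-villus axis, or crypt base versus surface in colon, with the boundary dividing a continuous gradient. Next I would register the clusters to H&E, confirm that the discriminating peaks are absent off tissue, and identify them by tandem mass spectrometry. Staining adjacent sections for Ki-67 and a mature enterocyte marker such as keratin 20 would then anchor the atlas labels.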